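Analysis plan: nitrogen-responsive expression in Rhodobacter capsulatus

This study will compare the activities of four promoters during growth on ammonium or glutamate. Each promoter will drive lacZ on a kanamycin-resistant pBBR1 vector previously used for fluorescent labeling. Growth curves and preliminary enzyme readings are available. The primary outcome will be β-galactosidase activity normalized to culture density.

Growth under selection does not establish plasmid carriage. In Rhodopseudomonas palustris CGA009, gentamicin is the default because kanamycin, although adequate for pBBR1-mRFP, can leave under one copy per chromosome with lacZ cargo or an RSF1010 origin. That preference may not transfer, so we will compare both markers in both media. We will time wild-type arrest and allow ten days for survivors on antibiotic-free plates. For each exact construct, qPCR of mid-exponential total DNA will give marker copies divided by single-copy chromosomal gene copies. We will favor rapid, irreversible arrest and replace markers giving ratios below one.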